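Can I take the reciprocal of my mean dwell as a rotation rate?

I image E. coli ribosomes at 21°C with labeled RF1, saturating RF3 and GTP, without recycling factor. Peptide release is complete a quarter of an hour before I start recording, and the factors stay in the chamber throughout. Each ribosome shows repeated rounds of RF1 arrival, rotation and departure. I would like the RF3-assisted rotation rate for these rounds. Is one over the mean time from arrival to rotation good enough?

Yes, take k3 = 1/(mean dwell), where k3 is the rotation rate with RF3 bound. That reading would fail for a ribosome's first termination, which includes an RF3-independent activation step of up to about 30 s near 20°C. Your ribosomes released their peptides fifteen minutes before imaging, so they are already activated, and all your events are rebindings that skip the delay. No correction is needed. Expect roughly 3 per second, use at least 10 frames per second, and label the result as rotation after RF1 rebinding.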